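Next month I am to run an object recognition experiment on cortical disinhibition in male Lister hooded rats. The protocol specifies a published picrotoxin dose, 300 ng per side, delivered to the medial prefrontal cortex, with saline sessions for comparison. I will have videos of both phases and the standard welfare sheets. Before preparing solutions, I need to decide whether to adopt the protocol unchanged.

Half that amount would worry me in the ventral hippocampus, where it reduces object sampling and can trigger shaking or seizures, making a preference score hard to read. But my cannulae target prefrontal cortex, and there 300 ng leaves sampling intact and produces no visible signs in these rats. Experience varies among labs, and my normal videos and welfare sheets will serve as my check. I'll counterbalance sessions, score blind, and compare object times and (novel − familiar)/(novel + familiar) with saline. I'm adopting the published dose.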